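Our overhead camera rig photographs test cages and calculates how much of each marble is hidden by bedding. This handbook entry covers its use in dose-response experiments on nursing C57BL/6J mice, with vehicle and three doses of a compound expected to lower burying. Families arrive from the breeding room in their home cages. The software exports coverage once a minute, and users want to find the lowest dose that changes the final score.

1. **Record the dam without her litter.** It is tempting to slide the whole family under the camera, but a dam with pups buries roughly one marble in 20, in familiar and unfamiliar cages alike. Every dose would give the same flat trace. Better imaging cannot recover behavior that never occurs.
2. **Match the families.** Test on postpartum day 10 with six pups per litter so that nursing demands are comparable.
3. **Keep pups warm in another room.** Their mother can hear ultrasonic calls that you cannot.
4. **Use a fixed schedule.** Allow 30 minutes alone on 5 cm of sawdust, then record 20 minutes with 20 marbles. Set the threshold at two-thirds coverage. Stagger arrivals so that waiting for the rig never lengthens separation.
5. **Measure the usable range first.** Record untreated dams with and without pups and subtract the means. This estimates how far a drug can lower the score and checks a pattern whose evidence is still slim.
6. **Size groups from that pilot.** Use about 16 × (SD / expected difference)² dams each for 80% power per comparison. Intermediate doses may use only part of the range.
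7. **Choose doses in lactating mice.** Repeated low-dose citalopram can push separated dams close to the pups-present level without changing nulliparous females. A series borrowed from nonlactating mice could miss the sloping part of the curve.
8. **Inspect vehicle scores before fitting.** If they lie around zero to two, a flat curve says nothing about efficacy.
9. **Check movement within each reproductive state.** Use tracking and rotarod data, remembering that dams are naturally less active. Claims of altered sensitivity also need nulliparous groups and a state-by-dose interaction test.
10. **Label exports as burying during pup separation.** This may differ from baseline anxiety. Projects that cannot remove pups need a different primary measure.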